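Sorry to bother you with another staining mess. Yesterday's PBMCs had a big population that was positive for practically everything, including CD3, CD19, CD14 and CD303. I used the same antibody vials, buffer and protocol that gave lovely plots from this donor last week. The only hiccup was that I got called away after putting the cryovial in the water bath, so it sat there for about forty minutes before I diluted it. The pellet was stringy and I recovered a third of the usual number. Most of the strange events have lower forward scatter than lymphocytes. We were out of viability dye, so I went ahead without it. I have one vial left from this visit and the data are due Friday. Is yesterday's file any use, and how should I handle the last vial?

Those events are almost certainly dead cells binding antibody nonspecifically after forty minutes in warm DMSO. I wouldn't report frequencies from that file, because gating cannot remove every dying cell or correct unequal losses between subsets. Keep it as a qualitative record.

Your last vial should be fine with a prompt thaw:

1. Borrow viability dye first. DAPI, 7-AAD or propidium iodide will do for unfixed cells if you have a free channel, but fixation requires a fixable dye.
2. Have warm medium with 10% serum ready, and get someone to cover interruptions.
3. Thaw at 37°C until a sliver of ice remains, about one to two minutes. Immediately add medium, dropwise at first, to 10 mL.
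4. Spin at 300 g for 10 minutes. If it clumps, use DNase I at 0.1 mg/mL for 15 minutes in EDTA-free medium, then wash, filter and count.
5. Apply fixable dye in protein-free PBS before Fc block and antibodies, or add a DNA dye shortly before acquisition. Gate live singlets first.

Make the dye's compensation control from spare cells, half of them heat-killed, to save your sample. Run by Thursday if you can, and check whether last week's file came from this same visit, since it could be your fallback.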